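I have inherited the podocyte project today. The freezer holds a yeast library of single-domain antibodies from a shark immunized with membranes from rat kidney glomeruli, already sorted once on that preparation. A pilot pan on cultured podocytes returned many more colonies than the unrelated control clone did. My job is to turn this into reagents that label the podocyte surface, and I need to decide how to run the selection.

These colonies arise whenever yeast grip anything in the well, including matrix the podocytes secreted. Glomerular preparations can contain basement membrane, so my apparent hits could mostly recognize matrix. The unrelated clone cannot reveal that, and collagen alone lacks most of the relevant antigens.

From round one onward, I will preabsorb on decellularized podocyte matrix and pan the unbound yeast on live podocytes. I will track output over input on each, continuing until cell recovery greatly exceeds matrix and control recovery. The benefit is unproven for this library, so I will check individual clones on both.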